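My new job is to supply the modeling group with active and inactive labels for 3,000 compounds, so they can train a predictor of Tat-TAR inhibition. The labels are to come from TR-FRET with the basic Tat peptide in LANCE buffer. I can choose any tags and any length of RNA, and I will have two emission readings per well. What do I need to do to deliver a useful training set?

I should use FLAG-peptide, europium anti-FLAG and the 31-nucleotide Cy5 hairpin, and establish specificity before labeling any compound. The model will inherit whatever the assay measures.

Going for maximum light would undermine that. Streptavidin detection gives bulge-independent signal whichever partner carries biotin, and full-length TAR stays bright without its bulge too. The biotin-peptide version responds so poorly to inhibition that I could hand over true inhibitors marked inactive. The mechanism is unsettled, but I don't need it to choose.

I'll put the tag at the N terminus of the binding motif, keeping a few native flanking residues. The hairpin gets its two stabilizing substitutions and a 5′ dye. Five to ten times background is about what I should expect.

The first plate matters most. I'll take the 665/615 nm ratio, with no-peptide wells as background, and replace each partner in turn with its identically labeled binding-site mutant. Both replacements should lose much of the signal, though a remainder with bulge-deleted RNA won't alarm me. Excess unlabeled wild-type peptide or RNA should compete, with tenfold peptide taking away roughly 70%. Unlabeled mutants should not.

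Only then will I titrate peptide against RNA, expecting little gain beyond 50 nM each. Antibody needs its own titration, because signal peaks at 2.5 nM and then declines. Compounds get 30 minutes, and antibody gets a further 30.

For plate quality, Z′ is one minus three times the summed standard deviations of the two controls divided by the absolute gap between their means. My controls will be untreated and competitor-treated wells, since peptide-free wells say nothing about displacement. I'll confirm actives by gel shift and by cell assays that include Tat-independent and viability controls.

If the mutant or competition checks fail, I'll change the detection or RNA and repeat them. The modelers get labels only from a design that passes.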